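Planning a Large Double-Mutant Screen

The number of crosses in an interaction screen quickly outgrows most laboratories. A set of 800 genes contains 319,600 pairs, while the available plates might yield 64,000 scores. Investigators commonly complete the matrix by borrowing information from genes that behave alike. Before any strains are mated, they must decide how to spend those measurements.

Let usable coverage, f, guide the layout. Scatter randomly at 60% or above, and prefer a reference panel at 50% or below. The interval between is unsettled.

Sparse scattering probably suffers because similarity among N genes is judged on only about Nf² common partners, here 32. A panel concentrates the same effort on partners that every gene shares.

1. Reserve some validation measurements, say 2,000 random pairs outside the panel.
2. Find the largest m for which m(N − m) + m(m − 1)/2 fits the remainder, here 81.
3. Draw that many genes randomly and cross each with every other gene.
4. Rank neighbors by Euclidean distance, adjusted for the number of common partners.
5. Predict each pair by linear regression on 35 scores: each gene against the other's five nearest measured neighbors, plus 25 between the neighborhoods, skipping gaps.
6. Correlate predictions with the validation scores, which must stay out of steps 4 and 5.

Genes unlike any panel member may be predicted poorly. Experience also differs among laboratories, so compare both layouts beforehand by repeatedly masking a similar dense map, where available.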